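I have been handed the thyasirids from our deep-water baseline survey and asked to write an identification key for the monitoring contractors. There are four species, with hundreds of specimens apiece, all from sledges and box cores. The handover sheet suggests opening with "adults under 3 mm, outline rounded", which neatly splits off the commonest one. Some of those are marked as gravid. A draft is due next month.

What would a contractor do with a 7 mm specimen of that species? My key would send it to another name, and I cannot yet say that no such animal exists. Our sledges scrape the top and our cores cover very little seabed, so all these jars share a blind spot. Gravid clams can still grow and become more angular.

My most useful move is to request old trawl material from the area, specifically hauls that dug in and brought up plenty of mud. I should also recheck the big shells under our other three names. Prodissoconch size and ornament, or DNA, can tell me whether any belong to the common species.

Meanwhile I will list lengths against gear, bite depth, sieved depth and area, and graph height-to-length ratio against length. If it is still drifting at the top, outline is unsafe too.

If the muddy hauls also stop at 3 mm, I can defend using size. Without them, I will lead with characters that growth leaves alone, list ripe size separately, and note that full-grown size and shape are unverified. Only a handful of field observations prompt this worry, so I will not predict a larger maximum.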